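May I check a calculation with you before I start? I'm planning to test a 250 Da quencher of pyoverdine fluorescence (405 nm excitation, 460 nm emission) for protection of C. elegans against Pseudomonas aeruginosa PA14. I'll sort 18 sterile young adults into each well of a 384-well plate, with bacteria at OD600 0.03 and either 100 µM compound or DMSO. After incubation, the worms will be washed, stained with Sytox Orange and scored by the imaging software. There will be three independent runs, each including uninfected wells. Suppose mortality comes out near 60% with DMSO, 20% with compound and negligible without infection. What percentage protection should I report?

Your calculation depends on a dead worm being equally likely to score as dead in both groups, so it is worth asking whether a fluorescence quencher could hide the Sytox signal. To turn a true mortality of 60% into an apparent 20%, it would have to push two thirds of the dead worms below the software's threshold.

That is unlikely here. Pyoverdine is excited at 405 nm and emits at 460 nm, whereas Sytox Orange is excited near 547 nm and emits near 570 nm. A 250 Da molecule that absorbs at pyoverdine's wavelengths is unlikely to absorb much that far to the red, and one that quenches by binding pyoverdine has no particular reason to bind Sytox or exclude it from DNA. You also wash before staining. As a rough illustration, a hundredfold dilution would leave only 1 µM free compound, and the residue would have to suppress a very bright stain across a whole permeable carcass. Nothing you describe suggests that it would. Your uninfected wells don't test this, since they contain almost no dead worms, but staining heat-killed worms after exposure to compound or DMSO and the same wash would be an easy confirmation if you want one.

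With negligible background mortality, protection is the fraction of the control deaths prevented, so (60 − 20)/60 gives about 67%. Report this as a 67% relative reduction in mortality at 100 µM, alongside the absolute reduction of 40 percentage points, which corresponds to survival rising from 40% to 80%. Calculate it for each run against that run's DMSO wells and give the mean and spread of the three values. The figure describes protection at your chosen endpoint, whether or not pyoverdine proves to be the target responsible.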